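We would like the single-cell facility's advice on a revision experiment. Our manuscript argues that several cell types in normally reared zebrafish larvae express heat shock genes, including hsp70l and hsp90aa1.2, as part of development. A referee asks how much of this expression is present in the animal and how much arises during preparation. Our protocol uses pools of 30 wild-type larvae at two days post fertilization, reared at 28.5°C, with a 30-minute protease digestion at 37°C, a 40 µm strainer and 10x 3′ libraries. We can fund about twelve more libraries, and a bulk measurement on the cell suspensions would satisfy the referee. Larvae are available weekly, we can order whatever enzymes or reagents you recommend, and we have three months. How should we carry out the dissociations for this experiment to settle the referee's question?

Our digestion holds the cells 8.5°C above rearing temperature, which is a standard zebrafish heat shock. Heat shock factor activates within minutes, and at a typical 2 kb per minute, polymerase finishes these short genes in a few more. Thirty minutes allows plenty of new RNA, though that doesn't tell us how much was already there.

Could we simply digest at 28.5°C? That removes the heat but leaves cells free to respond to injury. A cold-active protease on ice slows transcription whatever the trigger. However, it may release a different mixture of cells, so a lower signal could mean that we lost the expressing types. Actinomycin D at 37°C should preserve our original mixture, but it must penetrate before induction starts, so any remaining signal could be leakage. Neither treatment alone tells us what the animal contained. For that we need larvae lysed intact.

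Would bulk measurements be enough? They answer the referee's question about amount, but a cell type supplying 1% of the RNA at a hundred units contributes the same as one unit everywhere. Even a large preparation artifact could therefore coexist with real expression in our cell types, and cheap staining can check that.

I would split each of three independent weekly clutches into four pools of 30. We snap-freeze one intact and digest the second exactly as before. The third gets the same digestion with actinomycin D, added during a short preincubation at 28.5°C and kept throughout. The fourth is digested with Bacillus licheniformis protease at 4 to 6°C and kept cold through straining. We lyse the suspensions immediately and make twelve bulk RNA-seq libraries. Intact larvae give the baseline, the two warm digestions estimate induction with matched cell recovery, and the cold digestion shows what a minimally perturbed suspension contains. Alongside, we run fluorescent in situ hybridization for both genes on directly fixed siblings.

I'm confident this will answer the referee, but whether the developmental claim survives remains open.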